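## A selected line's tumors can come from leftover parental-like cells

A cell line selected for a trait can keep that trait for months while still containing many parental-like cells, and those cells can produce nearly all of its tumors. Parental-like here means genetically resembling the bulk of the original line, whether or not the cells have the trait. Be alert whenever you enrich a population, skip cloning, and inject it into animals. Crediting the resulting growth or spread to the enriched cells risks describing cells that have all but disappeared.

This happens in MDA-MB-231 breast cancer cells selected for invasion and grown in mice. The line stays more invasive through months of culture, and the near-tetraploid cells enriched by selection become the majority. Yet they are undetectable in almost all tumors, which grow from the remaining parental-like cells. Metastases almost always match their primary tumor's DNA content.

The near-tetraploid cells may be intrinsically poor at forming tumors, but their loss from a mixture does not establish that.

## Compare the inoculum with each lesion

Before injecting, find a marker that distinguishes enriched from parental-like cells, and measure their shares in the batch. Measure those shares again in each tumor and metastasis you intend to interpret.

DNA content is a workable marker when ploidy differs, although matching peaks do not prove purity. Mince and dissociate tissue in 0.1 M citric acid with 0.5% Tween-20, filter at 50 µm, and add six volumes of 5 µM DAPI in 0.4 M Na2HPO4. By flow cytometry, divide each G1 peak position by that of diploid human lymphocytes. Exclude doublets and mouse stroma. The mouse peak lies below the lymphocyte peak, but tumor populations can too. Disregard shifts in peak position within the coefficient of variation, about 2–4%.

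To confirm ancestry with a second marker, sort distinct peaks, find a copy-number difference, and look for it in tumors. If no natural marker distinguishes your cells, barcoding characterized clones is the first thing to try.

## Decide which cells get the credit

How often this takeover occurs with other lines, traits, injection sites or hosts is uncertain, so make the comparison for any uncloned selected population, even when its trait is stable in culture.

If the enriched cells are depleted and you need to know whether they form tumors alone, first try purifying or cloning them, retesting the trait, and injecting them separately. Credit growth and metastasis only to the populations you recover. Without composition data, report that the line formed tumors and that the cells responsible are unknown.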